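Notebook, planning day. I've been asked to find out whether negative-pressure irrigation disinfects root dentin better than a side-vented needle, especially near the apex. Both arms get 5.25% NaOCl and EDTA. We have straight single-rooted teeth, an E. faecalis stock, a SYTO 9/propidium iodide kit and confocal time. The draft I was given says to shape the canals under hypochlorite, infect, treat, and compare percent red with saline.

My biggest worry is that the dentin itself could turn red. Hypochlorite breaks down collagen, EDTA makes that worse, and the porous remainder probably holds dye. I'd expect color between tubules near the canal, dwindling to faint tubule outlines farther out. Percent red would read all of that as killing.

So the shaping step has to change, as thiosulfate won't rebuild the matrix. I'll allow no hypochlorite before inoculation: saline while filing, sonically activated 17% EDTA for the smear layer, then ultrapure water. A pilot will find the briefest exposure that opens tubules.

I can't remove hypochlorite from the treatments, and the two devices might damage dentin differently. Saline roots tell me nothing about that. Besides untreated teeth with and without infection, I need uninfected teeth taken through each device's entire sequence, scanned at the same settings, depths and levels. The evidence is thin, others haven't reported the effect, and I have no correction factor to borrow.

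Those teeth will also test my scoring. Under high magnification I'll count bacteria within tubules and disregard rings and diffuse staining. If I find appreciable "killing" in teeth I never infected, my criteria are wrong. If no criteria work, I'll report the images as confounded and rely on colony counts.

For extent, I'll draw around the dead-bacteria zone on coronal, middle and apical slices and take away the lumen. Green in infected controls gives colonized area the same way. Depth alone would depend on direction, since sclerosis shortens mesiodistal penetration.

For completeness of killing, I'll overlay 16 equal sectors and record what fraction of evaluable ones still hold green bacteria where irrigant reached. I expect plenty.

My models will include treatment, level, sclerosis grade and a random intercept per tooth, with logs for skewed areas and a beta-binomial for sectors. Apical gets compared with apical, given that coronal areas can run about threefold larger. I'll show extent beside survival and call both exploratory, with no claims about curved canals or mixed biofilms.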